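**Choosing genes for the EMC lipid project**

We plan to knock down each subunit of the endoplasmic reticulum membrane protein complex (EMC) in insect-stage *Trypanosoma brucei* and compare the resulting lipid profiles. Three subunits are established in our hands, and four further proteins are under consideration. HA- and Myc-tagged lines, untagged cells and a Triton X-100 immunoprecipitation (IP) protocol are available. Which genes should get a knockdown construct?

True subunits of this complex often pull down a partner that fails to pull them down in return. Demanding both results would leave holes in the lipid survey.

1. **Start with native gels.** Extract crude membranes with 1.5% digitonin and use a 4–12% gradient. EMC subunits travel together here as an assembled complex.
2. **Give each antibody an untagged lane.** Discount matching bands, because anti-HA background can resemble a complex.
3. **Calibrate with established subunits.** Findings are not uniform between labs, so share one extract between a native blot and both IP directions. If the complex won't survive mild extraction, the gel cannot settle membership.
4. **Control the IPs.** Load 1% of input, 3–10% of eluate to verify capture, and the rest to detect the partner. An IP without the tagged target and a blot for an unrelated protein reveal nonspecific recovery.
5. **Run candidates next to a known subunit.** If a band is absent, reduce the detergent stepwise before retagging, excluding or calling the protein merely associated. Detergent can strip one member from an otherwise intact complex.
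6. **Resolve doubts by depleting a known subunit.** Include one-way candidates if your established pairs worked both ways. Loss of the candidate's native band supports membership when the protein persists on a denaturing blot. Reduced abundance says little, since non-members drop too, and an unchanged band rules nothing out.
7. **Combine the evidence.** Require repeatable co-migration plus a specific IP in either direction, since matching position alone is provisional.

*"Why would an IP only work one way round, and do we need to know before ordering?"*

The cause is unsettled. A tag could be hidden, the complex could separate during capture, or the signal could be too faint. Under any of these, a real subunit can give an empty lane, so the advice stands. Order constructs for the established subunits and every candidate that passes step 7.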